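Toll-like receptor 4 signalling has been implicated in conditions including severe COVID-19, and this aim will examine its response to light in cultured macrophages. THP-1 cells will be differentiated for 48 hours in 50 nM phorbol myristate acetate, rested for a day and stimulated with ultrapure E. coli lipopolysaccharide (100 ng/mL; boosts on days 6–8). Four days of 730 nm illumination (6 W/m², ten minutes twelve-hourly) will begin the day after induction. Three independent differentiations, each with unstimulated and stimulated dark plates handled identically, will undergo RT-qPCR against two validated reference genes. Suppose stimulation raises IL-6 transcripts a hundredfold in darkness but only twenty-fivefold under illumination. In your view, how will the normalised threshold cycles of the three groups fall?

Lipopolysaccharide might not reproduce inflammation driven by SARS-CoV-2 spike protein, but that would matter only for a claim about treating COVID-19. This aim concerns Toll-like receptor 4, for which ultrapure lipopolysaccharide is the standard agonist, and both stimulated groups receive it identically.

With efficient amplification, each doubling of transcript lowers the threshold cycle by one. A hundredfold rise is therefore about 6.6 cycles, and a twenty-fivefold rise about 4.6. After normalisation, unstimulated dark cells will have the highest threshold cycle, illuminated stimulated cells will lie about 4.6 cycles lower, and stimulated dark cells will be lowest, about 6.6 below the unstimulated cells and two below the illuminated ones.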